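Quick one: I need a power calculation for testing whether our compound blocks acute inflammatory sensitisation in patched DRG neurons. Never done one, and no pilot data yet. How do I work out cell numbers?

Plan provisionally on about 20–25 cells per group from at least five or six animals, then refine that once you know your scatter. You don't need pilot data to start, just the smallest block worth detecting and a guess at the variability.

Choose one outcome, such as each cell's change in rheobase after mediators. The comparison to power is that change with compound versus that change with vehicle. For 80% power at a two-sided alpha of 0.05, cells per group is roughly 16 × (SD/difference)², where SD is the standard deviation of the within-cell changes.

For illustration, suppose mediators lower rheobase by 40%, with an SD of 20 percentage points. Detecting complete block takes about six cells per group (the shortcut runs slightly low at small numbers), while detecting half block takes 17. If the SD is 30, half block takes about 37. You can check this in the free program G*Power, using the t test for two independent means. Borrow an SD from papers on similar neurons, multiplying SEM by √n if necessary, and bear in mind that published effects tend to be optimistic.

Cells from one animal aren't independent, so run every treatment in each preparation and account for animal in a mixed model. With four cells per group per animal, and a modest correlation of 0.1, a cautious allowance is 30% extra, taking 17 to 22. Budget another 20% or so for lost recordings. Include smaller vehicle-only and compound-only groups to reveal drift and direct effects on excitability, and use one cell per coverslip.

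I'd first record eight to ten cells with mediators alone across two or three animals, to confirm sensitisation and estimate the SD. Then fix your numbers and exclusion rules before testing the compound blind. If only some cells sensitise, narrow the population beforehand by size or marker, which can save many recordings. If your outcome is the virtual sodium conductance needed for repetitive firing in dynamic clamp, pilot neurons above about 30 µm, provided they express your target, since small ones tend to start near their tipping point and leave little shift to block.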